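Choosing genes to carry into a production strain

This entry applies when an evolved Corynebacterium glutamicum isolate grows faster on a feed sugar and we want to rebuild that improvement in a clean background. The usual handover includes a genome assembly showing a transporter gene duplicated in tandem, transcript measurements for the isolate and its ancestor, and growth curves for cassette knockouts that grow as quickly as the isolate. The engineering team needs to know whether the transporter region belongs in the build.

Keep the region on the list until you know which copy the knockouts disrupted. Recovery can be so uneven that every clone retains the copy responsible for faster growth.

1. Inspect both upstream regions. The first copy usually keeps its native surroundings, while the junction may place the second behind a strongly transcribed gene in the same orientation, with no terminator between them.

2. Compare transcript with copy number. Duplication predicts about a doubling, so a hundredfold rise warns that the copies may differ.

3. Map every insertion, because this determines what the growth curves mean. Pair a primer beyond the insertion site with one outside the duplication for copy one, or across the junction for copy two. Confirm that the duplication remains. Simply detecting intact and disrupted alleles does not locate the cassette.

4. Count insertions in about twelve clones from independent transformations, which avoids counting siblings. If one copy is never hit among n clones, the 95% upper bound on its share, q, is 1 − 0.05^(1/n), or 22% for twelve. A 95% chance of recovery takes ln(0.05)/ln(1 − q) clones, or 299 at 1%. The share could also be zero.

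5. Compare both mutants directly if you have them. Otherwise, try a homology arm specific to the missing copy's position. This remedy is unproven, so map those transformants too.

6. Assess the missing copy with reporters carrying no promoter, the native promoter, and the junction plus that promoter. Monitor growth, since reporter burden can distort the comparison.

Excess transcript and a stronger junction reporter justify testing a build that includes the junction, because an extra gene under its native promoter might not reproduce the benefit. Record that copy as implicated until it has been disrupted. Failure to recover its knockout does not establish lethality.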